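# Check a reporter line's physiology before using it in a new region

When you plan recordings from an interneuron reporter line outside the region where it was characterized, the labeled cells can fire very differently than expected. The mouse G42 line marks fast-spiking parvalbumin (PV) cells in neocortex. In anterior piriform cortex and the endopiriform area, its cells are sparser, lie mostly deep, and are not fast-spiking. In slices from mice aged 18–30 days, at 31–35°C, they adapt strongly, with input resistance near 450 MΩ, spikes about 1 ms wide and maximum rates near 70 Hz. Borrowing neocortical values underestimates resistance about sevenfold and spike width nearly threefold, and overestimates maximum rate threefold.

G42 probably labels a small, distinct population here, which could be unusual or late-maturing PV cells or another cell type. Piriform PV-Cre cells in layers 2/3 are fast-spiking, but they also differ from G42 cells in position, strain and fluorophore, so the contrast cannot be credited to the transgene alone.

Before borrowing values, patch about five reporter cells in your region and five in neocortex of the same slices. Compare input resistance, spike width and maximum rate. If both groups match published values, plan with those. If both are off, suspect technique, age or the line. If only your region differs, plan from your own measurements and stain for the expected marker. Unstained reporter cells beside stained neighbors may be another type, immature or too weakly stained to detect, while stained ones suggest a local variant of the class.

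Don't assume that the piriform G42 physiology carries over to adults, other regions or other lines. Labeling density alone does not tell you how cells fire, and expected firing does not show that they represent their class. The somatostatin (SST) reporter GIN is also sparse in piriform cortex and keeps its expected regular spiking, yet about two-thirds of SST-Cre cells in piriform layer 3 are fast-spiking.

The usual fast-spiking expectation remains right for G42 in neocortex and for PV-Cre in piriform layers 2/3. To label piriform PV cells in general, use PV-Cre and confirm by staining. For any line in a new region, run the same-slice comparison first, and if the cells differ, do not borrow neocortical values. Even if they match, compare their density and firing with local Cre-labeled cells before letting them stand for the whole class.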